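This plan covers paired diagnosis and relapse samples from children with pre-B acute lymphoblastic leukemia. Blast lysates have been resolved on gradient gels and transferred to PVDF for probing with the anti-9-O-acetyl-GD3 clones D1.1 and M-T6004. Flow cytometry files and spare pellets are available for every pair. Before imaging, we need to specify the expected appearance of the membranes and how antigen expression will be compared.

Score each lane as a pattern of multiple protein bands, and measure the ganglioside separately. Both clones recognize numerous proteins in this leukemia, and protein-linked 9-O-acetyl sialic acid can remain detectable after transfer. Expecting a blank membrane would lead us to discard real binding as background.

We will quantify bands against total protein and compare them within each patient, prespecifying the regions near 100 and 75 kDa. The former will be provisionally assigned to sialylated nucleolin. Because these positions derive chiefly from one cell line, all other bands will also be recorded.

Nucleolin immunoprecipitates will be blotted with each clone, as direct support exists only for M-T6004. We will call a band O-acetylated only if it binds an esterase-inactive hemagglutinin-esterase Fc probe and loses that binding after active 9-O-acetylesterase, while retaining it after inactive enzyme or buffer.

A flow cytometry increase at relapse will be described as increased antibody binding, which could involve lipid, protein or both. Conclusions about 9-O-acetyl-GD3 itself will rest on mass spectrometry of lipids extracted from the spare pellets without alkaline treatment.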